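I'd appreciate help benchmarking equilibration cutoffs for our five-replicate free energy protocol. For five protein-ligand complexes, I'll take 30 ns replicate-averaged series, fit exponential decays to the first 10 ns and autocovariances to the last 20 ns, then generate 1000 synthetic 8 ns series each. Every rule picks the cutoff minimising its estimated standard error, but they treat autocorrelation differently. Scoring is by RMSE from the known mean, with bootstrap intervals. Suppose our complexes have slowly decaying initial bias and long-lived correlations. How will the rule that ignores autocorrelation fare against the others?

Ignoring autocorrelation will badly underestimate the standard error, but that alone does not determine performance. Multiplying an error curve by a constant leaves its minimum in the same place. What matters is how each estimate changes as the cutoff moves.

The uncorrelated rule minimises the variance of the retained points divided by their number. Discarding an early point helps only if its squared deviation from the retained mean exceeds roughly twice that variance. The rule therefore removes a large initial transient, then stops once the remaining drift is comparable to the point-to-point scatter. That scatter is usually much larger than the uncertainty of the mean, so a slow tail can be almost invisible to this rule while still shifting the average substantially.

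Rules that include autocovariances see the same tail as persistent positive correlation. It inflates their estimated error at early cutoffs, pushing them to discard more and leaving less bias. They pay for this in variance. With long-lived correlations, 8 ns contains few independent samples, and a short, quiet final stretch can give a spuriously low error estimate. The rules that sum the most lags are especially prone to late, erratic cutoffs, while a moderate lag window limits this.

Your known mean lets you separate these effects by splitting each squared RMSE into squared bias and variance. With 1000 series per complex, substantial differences should be easy to resolve, although the exact ranking will depend on each complex's bias relative to its noise.

For the slowly decaying bias you describe, expect the rule that ignores autocorrelation to cut earliest and most consistently, retain the most bias, and have the worst or nearly the worst RMSE wherever that bias dominates. It can remain competitive for a complex with a small transient, but a rule with moderate allowance for autocorrelation is likely to do best overall.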